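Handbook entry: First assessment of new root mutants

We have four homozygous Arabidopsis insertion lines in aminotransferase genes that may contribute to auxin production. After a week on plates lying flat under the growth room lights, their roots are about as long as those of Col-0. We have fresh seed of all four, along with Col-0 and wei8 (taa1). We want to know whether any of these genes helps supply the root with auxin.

Most people would measure more seedlings or start crossing the lines to remove redundancy. Change the growth conditions first. Even wei8, a known biosynthesis mutant, has nearly normal root length on flat plates in the light. Darkness followed by light shortens its roots, and that schedule on vertical plates produces severe gravitropic defects and meristem degeneration.

1. Sow Col-0, wei8 and the candidates in a row on the surface of each replicate plate, using MS with 1% sucrose and about 1% agar. The wei8 seedlings show whether that plate can reveal a weak defect.
2. Stratify for three days at 4°C, then give two hours of light to encourage even germination.
3. Stand the plates vertically at about 22°C for three days in darkness, then four in continuous light. This step matters most, because orientation and light history together determine severity.
4. Photograph the roots before touching them, so their paths are preserved. Measure length and calculate the vertical growth index, the downward distance from base to tip divided by length. Straight downward growth scores one.
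5. Stain tips with propidium iodide and image them by confocal microscopy. Record meristem size and the fraction degenerated, since length alone does not show tissue damage.
6. Read the controls first. Col-0 should descend with organized tips, while wei8 should wander and show degeneration. If they look alike, a normal candidate tells you nothing. Compare orientations and light schedules, and repeat with whichever separates the controls best.
7. Confirm hits by rescue or by measuring auxin under the same conditions, because transport and signaling mutants can look similar.
8. Put orientation and light history in every legend so others can reproduce the phenotype.

Evidence for the vertical enhancement is limited, so measure its strength in our chamber. Other weak mutants may behave differently, and normal roots do not exclude defects elsewhere.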